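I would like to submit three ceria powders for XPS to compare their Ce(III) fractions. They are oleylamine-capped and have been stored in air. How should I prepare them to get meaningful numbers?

Remove as much oleylamine as you can without heat, and treat all three powders identically. Ce(III) responds to both handling and the measurement itself, so expect a better ranking than absolute values.

Disperse about 20 mg of each in hexane, precipitate with two or three volumes of ethanol, and centrifuge. Do this three times, then dry overnight under vacuum at room temperature. Some bound ligand will remain, which is fine if the cerium signal is adequate. Avoid plasma, UV-ozone, calcination and argon sputtering, which all change the oxidation state. After air storage, inert transfer gains you little, but report the results as describing air-equilibrated surfaces.

Press each powder into clean indium foil, covering it completely. If they are waxy or scarce, drop-cast thin films from hexane onto silicon instead, which often reduces charging too. Use glass vials, keep silicone grease away, and submit a duplicate of one sample to gauge the scatter.

Tell the operator that ceria can reduce under X-rays in vacuum. Ask for a quick Ce 3d scan first on a fresh spot, covering about 870 to 930 eV at 20 to 40 eV pass energy, followed by the survey, O 1s, C 1s, N 1s and a repeat Ce 3d. Keep time in vacuum and neutraliser settings matched. If Ce(III) grows, combine short scans from fresh spots or extrapolate to zero exposure.

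Fit the whole Ce 3d envelope with six Ce(IV) and four Ce(III) components, using the same background and constraints throughout, and divide the Ce(III) area by the total. The Ce(IV) peak near 916.7 eV is a useful energy reference, and a coarse commercial ceria makes a good low-Ce(III) control.

Treat differences of a few percentage points cautiously, and compare particle sizes and C/Ce ratios before crediting them to your synthesis, since both size and ligand coverage can affect the result.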